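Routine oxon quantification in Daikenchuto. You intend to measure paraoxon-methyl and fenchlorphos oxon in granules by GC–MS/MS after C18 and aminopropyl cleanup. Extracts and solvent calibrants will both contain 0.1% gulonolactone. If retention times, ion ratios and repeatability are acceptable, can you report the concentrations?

Not yet. Both oxons read roughly 50% low under these conditions, even when those indicators pass. Fortify cleaned blank extract and solvent at the limit, including protectant. After normal standing, alternate three injections of each and subtract the unspiked extract signal. If the extract gives under 70% of the solvent response, try matrix-matched standards or standard addition, keeping standing times equal. These fixes are unconfirmed for this loss. Report once independent pre-extraction spikes across your range recover 70–120%, with relative standard deviation no greater than 20%.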